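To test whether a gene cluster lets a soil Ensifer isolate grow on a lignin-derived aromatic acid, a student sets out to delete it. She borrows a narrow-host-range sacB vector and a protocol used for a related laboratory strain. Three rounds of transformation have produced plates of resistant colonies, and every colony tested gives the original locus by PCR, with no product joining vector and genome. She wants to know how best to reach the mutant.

Picking more colonies is customary, but deletions equal first crossovers multiplied by the fraction resolving correctly, and her first factor appears to be zero. A donor that replicates should increase it by persisting. Persistence also confers resistance, so position must distinguish the outcomes: excisable resistance and green fluorescence go between the arms, while sacB and red color go outside. Grow transformants without antibiotics to permit plasmid loss, select on sucrose plus the cassette's antibiotic, and verify green-only colonies by flanking PCR. Transfer to Ensifer is uncertain, so first confirm replication and sucrose killing.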